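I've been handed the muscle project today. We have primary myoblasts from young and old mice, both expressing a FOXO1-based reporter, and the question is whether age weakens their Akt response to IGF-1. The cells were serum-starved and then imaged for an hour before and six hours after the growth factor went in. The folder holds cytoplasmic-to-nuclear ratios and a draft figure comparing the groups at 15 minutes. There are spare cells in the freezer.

Before I finish that figure, I need to know when this ratio actually reflects Akt. In starved MCF10A cells receiving EGF and insulin, specificity takes about an hour, and an early rise persists with Akt blocked. If myoblasts behave similarly, an age difference at 15 minutes could belong to another pathway. Removing the baseline wouldn't help, because the extra movement arrives with the stimulus.

I can't assume that the effect or its timing carries over to mouse cells and IGF-1. I'll thaw both groups and image unstimulated wells beside stimulated wells pretreated with vehicle, MK2206 or ipatasertib, titrated to the lowest fully effective doses. For every frame, I'll divide the median rise under each drug by the median rise under vehicle. My window starts where both fractions settle near zero in both ages.

Then I'll score each cell as its window median minus its prestimulation median. Meanwhile, I'll use 90-360 minutes and label it provisional. Any claim about 15 minutes can wait for a phospho-PRAS40 blot.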